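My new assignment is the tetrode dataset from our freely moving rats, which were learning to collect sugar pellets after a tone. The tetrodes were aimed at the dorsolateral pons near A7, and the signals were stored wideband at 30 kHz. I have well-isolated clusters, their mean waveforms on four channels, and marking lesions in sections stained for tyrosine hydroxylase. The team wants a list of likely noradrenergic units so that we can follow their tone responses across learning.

Our sorting software reports spike width, but I cannot rely on that, because an ordinary spike that is slow throughout can last as long as a noradrenergic one. Notches are too often absent to be a requirement. The better clue is a trough that lags out of proportion to the opening phase.

First I must refilter everything to 0.3–3 kHz. On each unit's largest channel, I will flip the main deflection upward and use a single onset rule. Then I will divide the time to the following trough (D3) by the time to the baseline crossing just before it (D2), counting both from onset.

My starting rule is that D3/D2 above about 1.7 makes a candidate. However, that is a tentative value from glass electrodes, and tetrodes need their own calibration. With the tone responses hidden, I will check that ordinary units fall near 1.5 and move the threshold into the histogram's gap. Without a gap, I will report no separation.

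Only candidates recorded among stained neurons will make my list, and I will describe them as putative.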